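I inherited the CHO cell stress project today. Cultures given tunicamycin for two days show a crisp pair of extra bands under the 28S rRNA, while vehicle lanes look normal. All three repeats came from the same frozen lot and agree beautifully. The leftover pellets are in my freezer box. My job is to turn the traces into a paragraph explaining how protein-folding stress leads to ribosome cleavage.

First I need to PCR those pellets for Mycoplasma. Drug-induced rRNA breakdown in clean cells tends to be diffuse, and infection can turn it into crisp bands. One contaminated lot would explain the agreement, even with normal vehicle lanes. If it is positive, I'll repeat with cells that test clean. Getting a dose-dependent smear instead, beside intact controls, would implicate infection and mark the smear as the real response. Evidence beyond chemotherapy is thin, and apoptosis makes bands too, so I'll consider specific cleavage if clean cells show the pair.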